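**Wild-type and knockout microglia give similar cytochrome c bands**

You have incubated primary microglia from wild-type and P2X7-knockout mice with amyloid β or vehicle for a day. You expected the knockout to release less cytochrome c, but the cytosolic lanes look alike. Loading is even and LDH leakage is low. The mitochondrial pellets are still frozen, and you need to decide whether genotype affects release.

**Possible cause:** Wild-type cells may release more but ship the excess out in microvesicles. Limited evidence suggests that this packaging depends on P2X7, so cytosolic bands can hide or even invert a real difference.

**Remedy:** Blot the frozen pellets and divide cytochrome c by COX IV to obtain m. Compare genotypes by percentage loss, 100 × (1 − m_amyloid/m_vehicle), using each genotype's own vehicle control.

**Confirmation:** Next time, keep the medium however low the LDH. Clear it at 800 × g, collect vesicles at 10,000 × g and probe them for cytochrome c.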